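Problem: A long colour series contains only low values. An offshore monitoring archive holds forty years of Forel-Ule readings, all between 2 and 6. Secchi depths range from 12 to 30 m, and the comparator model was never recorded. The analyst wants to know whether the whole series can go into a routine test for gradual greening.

Diagnosis: Low values are suspect when very turbid water, with Secchi depths around 2 m or less, lacks the expected classes of 12 or more. Crews may then have used the Forel set (1-11) without the Ule set (12-21), capping their readings. Here the disc was always visible to at least 12 m, and colour never approached 11. Either kit would cover such clear water.

Action: Keep all forty years and run the usual trend test, allowing for station and season. The absence of brown classes needs no correction.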